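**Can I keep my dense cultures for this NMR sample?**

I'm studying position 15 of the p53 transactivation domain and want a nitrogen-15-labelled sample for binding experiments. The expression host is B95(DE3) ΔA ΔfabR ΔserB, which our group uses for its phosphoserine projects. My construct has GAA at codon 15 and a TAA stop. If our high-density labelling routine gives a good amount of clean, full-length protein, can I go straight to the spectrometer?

**Best answer**

A full-length product from this strain is poor evidence of phosphorylation when phosphoserine is encoded at an amber codon. The strain lacks release factor 1, and high-density labelling gives good yields of an amber reporter that mostly has no phosphate. That is why such phosphoproteins are grown at low density in complete labelled medium at 37°C and harvested about 4 hours after induction.

Your codon 15, however, is GAA. You are making the glutamate phosphomimetic, and the cell's ordinary glutamate tRNA puts that residue in. The two candidate causes of the trouble are misreading of an amber codon and removal of the phosphate by cellular phosphatases. Your gene has no amber codon, even as its stop, and glutamate has no phosphate to remove. Neither process can affect the residue you care about, whatever else your group makes in that host.

So yes, clean full-length protein is the product you intended. Use your high-density routine, purify as usual and record your binding experiments.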